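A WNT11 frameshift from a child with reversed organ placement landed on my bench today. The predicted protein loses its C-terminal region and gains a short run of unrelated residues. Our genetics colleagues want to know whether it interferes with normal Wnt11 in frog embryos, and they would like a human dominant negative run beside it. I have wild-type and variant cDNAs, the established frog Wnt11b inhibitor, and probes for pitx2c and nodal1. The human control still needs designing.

Most people would align the proteins and stop the human one where the frog inhibitor stops, at residue 283. That would probably give me a feeble control, because this product accumulates poorly even with the conserved cysteine intact. Human WNT11 inhibits better when it ends at 271, whereas frog Wnt11b gets worse with the same trim. I have to find my endpoint at the bench.

First, I will build 271 and 283 together, adding a neighbor or two if money allows, all without extra terminal residues. The variant needs two companions, one with its foreign tail deleted and one with the tail corrected to native residues. Those separate length from composition, which matters because a frameshifted tail can wipe out inhibition.

Next, I will inject matched mRNA amounts dorsally within each clutch, with wild-type WNT11 and the frog inhibitor as benchmarks.

For the blot, I need an antibody recognizing a region upstream of all the cuts. Each signal gets divided by its loading control and expressed relative to wild type. This measures roughly how much protein is present, without explaining why.

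Then I will sort pitx2c into left, right, bilateral and absent. My control should be plentiful on the blot and push embryos toward absent, while too much active ligand should push them toward bilateral. I will read the variant the same way. Failed gastrulation or a lower β-catenin reporter reading could mean either.

I will follow up the strongest inhibitor by looking for reduced organizer nodal1, using plasmid so that later, gentler expression spares the tissue, and attempt rescue with wild type. Final group sizes will come from each construct's pilot.

My bet is 271, but so few endpoints have been examined that I cannot assume it is best, or predict the variant from its position.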